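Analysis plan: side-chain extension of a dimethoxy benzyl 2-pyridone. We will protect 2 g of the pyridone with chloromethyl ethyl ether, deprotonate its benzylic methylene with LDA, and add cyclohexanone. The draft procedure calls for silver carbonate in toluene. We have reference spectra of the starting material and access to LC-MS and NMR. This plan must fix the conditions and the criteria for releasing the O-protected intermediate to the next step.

We will replace silver carbonate, which can direct this chloride entirely to nitrogen. A small portion in dry DMF (0.3 M) will receive DIPEA (2 equivalents), then the carcinogenic chloride (3 equivalents), and stir for 3 hours at room temperature in a hood. Oxygen should predominate, but precedent is thin, so crude NMR will establish the ratio.

Release after chromatography requires an acetal carbon near 91 ppm. A signal at 71–78 ppm indicates N-protection and means repeating the protection. Neither mass nor anion colour will count, because the N-isomer has the same mass and can turn purple without adding to ketones.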